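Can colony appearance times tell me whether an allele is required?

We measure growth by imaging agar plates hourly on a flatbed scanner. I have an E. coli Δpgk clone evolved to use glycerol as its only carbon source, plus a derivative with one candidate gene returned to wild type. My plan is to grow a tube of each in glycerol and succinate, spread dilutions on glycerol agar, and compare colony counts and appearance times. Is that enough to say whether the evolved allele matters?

A quick count could label the allele dispensable when the colonies actually come from new mutants. Your derivative may be one mutation away from using glycerol well again. A tube containing glycerol can favor those suppressors despite the succinate, and their descendants will form prompt, convincing colonies. The most important change therefore comes before plating.

1. Replace glycerol in the preculture with something that feeds the same side of the block by another route. Try M9 with 40 mM succinate and 5 to 10 mM xylose, treating that xylose range as a guess.
2. Leave glycerol out of recovery plates and maintenance media. Streak freezer stocks to single colonies and passage as little as possible.
3. Start about eight tubes from separate verified colonies, and grow the parent in the same medium. Plates spread from one tube share its suppressors.
4. Wash three times in carbon-free M9, spinning at 6,000 × g for three minutes. This removes nutrients but leaves any mutants.
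5. Spread matched dilutions on M9 agar with 20 mM glycerol and on supplemented agar. For each tube, divide the dilution-corrected count on glycerol by that on supplemented agar.
6. Scan for at least five days, keeping the plates from drying out. Plot appearance times tube by tube, because pooling conceals escape.
7. Sequence the entire reverted gene from colonies on glycerol, since a different substitution may do the same job. If it is unchanged, retest the isolates and sequence their genomes.

The allele looks necessary if the parent plates consistently while the revertant needs the supplement. Erratic counts and timing point to suppressors. Uniform growth of most viable cells, without new mutations, points to dispensability.

Evidence for the xylose swap is narrow, and a substitute could also reward your strain's bypass. Compare candidate media side by side, choosing one that supports both strains, preserves the parent's phenotype, and yields the fewest escape colonies.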